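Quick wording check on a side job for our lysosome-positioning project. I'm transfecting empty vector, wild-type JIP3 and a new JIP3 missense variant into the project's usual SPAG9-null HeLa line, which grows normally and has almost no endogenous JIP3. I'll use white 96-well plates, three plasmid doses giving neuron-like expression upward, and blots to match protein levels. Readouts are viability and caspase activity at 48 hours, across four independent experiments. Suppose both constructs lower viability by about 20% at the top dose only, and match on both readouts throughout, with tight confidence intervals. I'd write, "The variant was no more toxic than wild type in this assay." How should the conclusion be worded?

With matched protein, four independent experiments and tight intervals, the similarity would be informative. The 20% fall at the top dose shows that viability can move and leaves plenty of room for a worse construct to lower it further. Empty vector accounts for transfection stress, and the dose range covers the level I care about. Untransfected cells could dilute a difference, but the shared response suggests that enough cells express the constructs to reveal a substantial one.

What can the variant act on in these cells, though? SPAG9 encodes JIP4, the close paralogue of JIP3, and the line has almost no JIP3 of its own. Each construct is therefore being tested essentially without either normal protein. That is convenient for lysosome positioning, where their functions overlap. But JIP3 dimerises, and a missense variant could do harm by trapping wild-type JIP3, or by interfering with JIP4 and their shared motor partners. A heterozygous neuron would contain those targets, whereas this line lacks the normal proteins to be poisoned.

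The line also grows normally without them, so losing their function is unlikely to register as death at 48 hours. An inactive or dominant-negative variant could therefore match wild type perfectly here. Toxicity that needs neither protein, such as aggregation or aberrant signalling, remains detectable. The proposed sentence is true, but "in this assay" hides the restriction a reader most needs to know.

I would write: "At matched expression in JIP4-null HeLa cells with almost no endogenous JIP3, the variant was no more toxic than wild type by viability and caspase activity at 48 hours; both lowered viability by about 20% at the highest dose only. Effects requiring wild-type JIP3 or JIP4, including dominant-negative interference, were not tested." I am confident in that limited claim; interference remains an unproven possibility.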